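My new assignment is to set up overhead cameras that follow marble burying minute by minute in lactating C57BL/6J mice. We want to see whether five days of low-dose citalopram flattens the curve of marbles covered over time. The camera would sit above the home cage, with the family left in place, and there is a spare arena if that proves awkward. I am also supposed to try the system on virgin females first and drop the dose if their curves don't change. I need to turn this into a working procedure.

The curve will be nearly flat before I give any drug. A C57BL/6J dam with her pups buries about one marble in 20, often none, and filming more often cannot reveal a reduction in something she hardly does. The spare arena won't help if the pups come along. Their presence suppresses burying in both familiar and new cages, and removing them raises it in both.

My procedure will be as follows.

1. Since the rig is new, I'll film five to eight untreated dams with pups and a similar number without. Counts of zero to two with pups, and clearly more without, will confirm that I should run the drug experiment with litters removed.
2. I'll standardize litters to six and randomize dams to vehicle or citalopram at 5 mg/kg/day intraperitoneally for five days. The last injection will come 30 minutes before testing on postpartum day 10.
3. I'll move each dam to a cage with 5 cm of sawdust and keep her pups warm in another room. Both groups will be apart from their litters for the same time.
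4. After 30 minutes, I'll add 20 marbles and record for 20 minutes, then reunite the family.
5. I'll score a marble as buried when it is at least two-thirds covered, check the final camera count by eye, and report the curves as burying during pup separation.

The rule about virgins has to go. This regimen brings separated dams down to roughly the level seen with pups present, yet has no detectable effect on burying in females that have never had a litter. Lactation may heighten sensitivity to this class of drug, or the drug may dampen the immediate response to losing contact with the pups.

I'll use virgins to adjust the lighting and focus, and keep the dose for the dams whatever the virgins' curves show.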